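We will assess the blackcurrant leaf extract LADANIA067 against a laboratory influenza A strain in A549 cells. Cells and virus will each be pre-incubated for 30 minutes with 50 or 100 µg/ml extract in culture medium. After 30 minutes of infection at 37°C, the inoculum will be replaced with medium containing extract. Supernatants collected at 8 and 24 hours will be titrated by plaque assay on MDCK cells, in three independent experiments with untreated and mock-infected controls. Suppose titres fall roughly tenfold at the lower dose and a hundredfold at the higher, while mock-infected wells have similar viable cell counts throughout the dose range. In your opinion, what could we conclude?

We're applying a yield assay suited to defined drugs to a plant mixture, so let's check that its assumptions hold. First, the host cells must remain healthy, since dying cells make less virus. Our viable counts are similar across doses, and losing 90–99% of the yield through cell loss would be obvious. Subtler metabolic effects aren't excluded, but a shutdown that severe would probably affect cell numbers by 24 hours. Counting cells also avoids the interference that plant polyphenols can cause in colorimetric viability assays.

Second, the plaque assay assumes that the sample doesn't inhibit infection of the MDCK cells. We do carry extract over, but typical countable dilutions of a hundredfold or more leave at most 1 µg/ml, so this is unlikely to explain the drop. Polyphenols could bind virions before dilution, but that would itself be antiviral activity.

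We can conclude that the extract reduces infectious yield of this strain in A549 cells dose-dependently, by about 90% and 99%, without evident cytotoxicity. Because we exposed both cells and virus, and kept extract present afterwards, we can't yet say whether it acts on virions, entry or a later step. Separate pretreatments and timed additions would distinguish these.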